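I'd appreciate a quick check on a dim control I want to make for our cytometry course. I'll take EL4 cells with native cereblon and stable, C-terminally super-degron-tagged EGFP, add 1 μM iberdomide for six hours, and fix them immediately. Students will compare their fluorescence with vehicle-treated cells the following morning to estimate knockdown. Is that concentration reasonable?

Yes, it is. The dose becomes a problem when living cells must regain EGFP after washout: following 0.1 or 1 μM, the signal rises at 3 h but drops at 6 h, so those experiments need about 10 nM. Your cells are fixed as treatment ends and have no recovery period.

Expect roughly 5–10% of the fluorescence to remain. Fix the vehicle sample and nonfluorescent cells in the same way, subtract background, and have students divide the treated signal by the vehicle signal. Go ahead with 1 μM.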